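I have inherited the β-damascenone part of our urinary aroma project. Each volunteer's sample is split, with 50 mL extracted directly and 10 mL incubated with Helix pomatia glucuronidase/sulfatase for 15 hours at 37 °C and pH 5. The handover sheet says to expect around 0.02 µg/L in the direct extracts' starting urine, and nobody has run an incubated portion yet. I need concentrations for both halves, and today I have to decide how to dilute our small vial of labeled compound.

My first instinct is that a ketone with no hydroxyl group should be indifferent to this enzyme. That would mean 0.2 ng of label for 10 mL. But structure is a poor guide here: damascenone can climb about thirtyfold, and even dimethyl trisulfide climbs more than tenfold. I would land near 30:1 on a curve covering only 1:5 to 5:1.

So I need two working dilutions. The direct portion gets 0.02 ng/mL × 50 mL = 1 ng. The incubated portion gets 0.02 ng/mL × 10 mL × 30 = 6 ng, pipetted once incubation ends and before the dichloromethane. Adding it earlier could change the answer for a reactive compound.

The support for thirtyfold is thin, so I won't commit the whole vial. I'll take a few volunteers' samples through separately, see how much actually appears, and reset the dose to match the analyte. I'll also reserve some label for repeats.

In the write-up I'll say that treatment released or formed the additional damascenone. An enol glucuronide is conceivable, but these measurements cannot establish one.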